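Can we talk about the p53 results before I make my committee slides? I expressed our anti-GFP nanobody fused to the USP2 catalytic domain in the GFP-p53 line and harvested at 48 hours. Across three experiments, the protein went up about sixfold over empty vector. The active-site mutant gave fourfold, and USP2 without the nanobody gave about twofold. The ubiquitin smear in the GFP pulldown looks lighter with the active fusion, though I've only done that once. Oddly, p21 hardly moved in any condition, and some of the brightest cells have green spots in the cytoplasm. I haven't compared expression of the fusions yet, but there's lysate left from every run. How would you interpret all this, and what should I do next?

Much of the increase looks independent of catalysis, since the dead fusion gives fourfold against sixfold for the active one. Tight binding may shield GFP-p53 from degradation or trap it in the cytoplasm, which would fit the spots and flat p21. The extra 1.5-fold could be targeted deubiquitination, but also unequal expression or the untargeted USP2 effect.

I'd work in this order:

- Blot the leftover lysates for the fusions before making slides. Similar expression, with active beating mutant in each run, would support a catalytic contribution.
- Add nanobody alone, keeping the dead fusion as your baseline since it can protect more. Titrate DNA down about tenfold, reading at 24 hours. Lower expression may widen the catalytic window and reduce the spots.
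- If the dead fusion stays high, weaken the nanobody to reduce protection by binding while still recruiting USP2. For vhhGFP4, try R35Q (the arginine just before the framework 2 tryptophan). It may not carry over to USP2 and p53, so recompare active, dead and untargeted enzyme.
- Include 10 µM nutlin-3 for 8 to 24 hours. If p21 stays flat, the line may be unable to report p53 activity, so check for mutant p53 or SV40 large T.
- Score nuclear and cytoplasmic GFP with Hoechst. Spots confined to the brightest cells suggest overexpression aggregates.
- Repeat the pulldown twice with denaturing lysis, diluting before capture and normalizing ubiquitin to recovered p53. Your nanobody may compete with GFP-Trap, so a p53 antibody is safer.

For the committee, show all three experiments as individual points under the title "Recruitment increases GFP-p53, largely independently of catalysis." Label the smear preliminary, and say you haven't yet shown increased p53 activity.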